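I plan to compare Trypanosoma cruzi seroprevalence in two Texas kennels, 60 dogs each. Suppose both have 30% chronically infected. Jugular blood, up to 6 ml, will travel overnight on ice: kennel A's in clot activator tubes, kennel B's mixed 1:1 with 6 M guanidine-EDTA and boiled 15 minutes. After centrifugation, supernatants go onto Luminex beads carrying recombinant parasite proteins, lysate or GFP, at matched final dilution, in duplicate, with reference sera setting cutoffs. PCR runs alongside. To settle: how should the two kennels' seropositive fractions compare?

With equal prevalence, I would expect about 18 positive dogs per kennel, provided their antibodies reach the beads intact. Could shipping spoil them? IgG is stable for days in the cold, so a night on ice should cost kennel A essentially nothing.

Kennel B's blood, however, will be boiled in 3 M guanidine. That unfolds immunoglobulins and destroys their binding sites, and dilution afterwards will not restore useful activity. Matching the final dilution cannot correct this, and untreated reference sera will set cutoffs that these samples cannot reach. Duplicates will simply agree, while the GFP beads report nonspecific binding and cannot reveal lost antibody. The treatment does preserve DNA, so PCR may find infected dogs in kennel B that test seronegative, although it will miss some chronic infections.

I need to split each draw at both kennels into a clot tube for serology and a guanidine aliquot for PCR. As planned, kennel A should read about 30% seropositive and kennel B close to zero, entirely because of sample preparation.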